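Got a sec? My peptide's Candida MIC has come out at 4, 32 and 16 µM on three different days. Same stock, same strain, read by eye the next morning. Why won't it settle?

My best bet is a varying inoculum, since peptides get used up binding to cells and their MICs shift with cell number. Twofold scatter is normal, but eightfold needs fixing. In order, I'd tackle these:

- Standardise the cells. Take colonies from a fresh 24 h plate, adjust to 0.5 McFarland, and dilute to a final 500 to 2,500 CFU/ml. Plate some to confirm.
- Fix the endpoint. Faint growth is easy to miss early on, so read at 24 h by the clock at 35 °C, using one rule, such as the first completely clear well.
- Limit peptide losses from sticking or repeated thawing. Use single-use aliquots, low-binding tubes and the same type of polypropylene plate, and check that the stock is clear.
- Keep the medium constant. Use one batch of MOPS-buffered RPMI at pH 7.0, because pH and salts strongly affect many peptides.

To tell these apart, run one plate with your target inoculum, tenfold more and tenfold less, in duplicate, and read it at 18, 24 and 48 h. Whichever shifts the MIC most is your main suspect. Include amphotericin B each time, since a steady result there points towards something specific to the peptide.

If it still wanders, make fresh stock, measure its concentration, and report the median and range from at least three independent days.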